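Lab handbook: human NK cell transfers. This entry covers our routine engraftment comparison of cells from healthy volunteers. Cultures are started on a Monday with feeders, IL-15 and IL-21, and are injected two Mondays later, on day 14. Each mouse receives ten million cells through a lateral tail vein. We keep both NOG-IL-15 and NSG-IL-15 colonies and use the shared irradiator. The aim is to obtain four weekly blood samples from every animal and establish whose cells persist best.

The weekend without cytokines in step 3 matters most. Although feeding until Monday looks kinder to the cells, it leaves them activated, and recipients can lose weight by Tuesday or Wednesday. Most recover, but certain volunteers' cells cause severe losses that deplete their groups. T-cell removal is no dependable safeguard, as it addresses later graft-versus-host disease.

1. Set up more culture than you need, because yield may drop over the final weekend. Use first-cycle cells, which engraft better than thawed, re-expanded ones.
2. On Thursday, day 10, weigh and irradiate the mice. Begin with 0.9 Gy for NOG-IL-15, which recovers poorly from 1.5 Gy. NSG-IL-15 can take 1.5 Gy. Keep the dose light because radiation aggravates the reaction. The four-day gap is workable but has not been shown to beat a shorter one.
3. On Saturday, day 12, wash the cells and return them to medium containing no cytokines. Leave out IL-15 as well, since dropping IL-21 alone is not known to suffice. Use identical timing for all volunteers so that groups remain comparable. Keep a small aliquot in cytokines as a reference.
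4. On Monday, count live cells again and stain both samples. Lower CD69 indicates that activation has eased. CD16, NKp46, NKG2D and CD38 should still be present.
5. Weigh at injection and each day thereafter, paying most attention at 24–48 hours, when the reaction appears.
6. Measure human CD45-positive, CD56-positive blood cells weekly. Resting should not reduce engraftment, which usually peaks at one to two weeks and lasts about four.

This procedure has a small evidence base and mixed results elsewhere. Verify it for each new volunteer in a pilot with irradiation-only mice, which also checks our irradiator dose. Weight should hold and plasma human interferon-gamma should be undetectable. If cells still cause loss, move everyone's wash towards day 10, provided viability holds.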